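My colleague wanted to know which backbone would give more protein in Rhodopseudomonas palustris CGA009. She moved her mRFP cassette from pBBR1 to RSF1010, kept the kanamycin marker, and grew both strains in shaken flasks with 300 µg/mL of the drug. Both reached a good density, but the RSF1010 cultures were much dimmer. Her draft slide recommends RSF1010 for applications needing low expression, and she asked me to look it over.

The recommendation is premature, because the dimness may come from the pairing of origin and marker. Holding the antibiotic constant looks like a fair test. However, kanamycin supports pBBR1-mRFP about as well as gentamicin does, while letting RSF1010 fall below one copy per chromosome. A lacZ cargo can do the same to pBBR1. Her dense flasks could consist mostly of empty cells, whereas under gentamicin she could expect tens of RSF1010 copies.

She should remake both backbones with gentamicin resistance, the better default for CGA009, and select at 300 µg/mL. For all four constructs, she should take total DNA from mid-exponential cultures and divide marker copies by chromosomal dxs copies, measured by qPCR with 90–110% efficient standard curves. Any construct scoring under one is too poorly maintained to represent its backbone.

Alongside this, she should time wild-type arrest in each drug and watch antibiotic-free plates for survivors over ten days. Good selection acts quickly and permanently. Weak killing is only a suspected cause of the loss, so her own copy numbers should decide what the slide says.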